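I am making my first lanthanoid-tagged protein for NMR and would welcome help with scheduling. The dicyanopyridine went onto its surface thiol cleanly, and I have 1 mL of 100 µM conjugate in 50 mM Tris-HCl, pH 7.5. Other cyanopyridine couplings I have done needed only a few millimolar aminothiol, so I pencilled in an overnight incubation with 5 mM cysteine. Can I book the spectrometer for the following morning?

Keep the booking, but change the incubation. With so little cysteine and no added salt, expect essentially no reaction. Your earlier couplings are a poor guide, particularly if their aminothiols lacked a charged carboxylate. Here you need salt and concentrated cysteine together, because dilute cysteine generally manages only one of the two additions even when salt is present.

Prepare a fresh 1 mL mixture of 1 M cysteine, 600 mM NaCl and 20 mM TCEP in your Tris buffer, adjusted to pH 7.5, and combine it with your sample. That gives **0.5 M cysteine and 300 mM NaCl**, with 10 mM TCEP and 50 µM protein. Allow 30 minutes at 25 °C.

Take an intact mass that afternoon, and switch to NMR buffer only when the conjugate has gained 208 Da. Then quantify it, allowing 6850 M⁻¹ cm⁻¹ for the tag at 280 nm, and add about 0.6 equivalents of lanthanoid.

Proteins may differ in how much salt they need. If yours dislikes this mixture, follow its mass over time at several salt and cysteine levels.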